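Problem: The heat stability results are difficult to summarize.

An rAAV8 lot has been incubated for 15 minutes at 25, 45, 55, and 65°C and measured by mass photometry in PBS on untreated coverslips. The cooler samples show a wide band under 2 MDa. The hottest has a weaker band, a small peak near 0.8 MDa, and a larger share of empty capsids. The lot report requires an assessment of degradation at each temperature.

Most analysts first subtract the buffer blank or the coolest sample. Neither works, because much of the band can be background associated with capsids touching and leaving the glass. A blank contains no capsids, and heating beyond about 60°C makes capsids stick, which shrinks the background even as damage grows. VP3-only capsids keep detaching and would retain it.

Display each histogram with its negative half. Count arrivals and departures in mirrored capsid windows, and divide departures by their sum. Expect roughly 0.4 without heating and nearly zero once capsids stick. Suspect background when the band and its negative counterpart fall with this fraction. The mechanism is inferred, so check by sedimentation velocity at 230 and 260 nm. If nothing runs slower than capsids, report the band as background.

Treat the 0.8 MDa peak separately, and assign it to DNA if nuclease removes it. Do not equate extra empties with ejection without empty-free starting material or an internal standard, as full capsids may be lost faster. Estimate large aggregates from the absorbance removed by a low-speed spin.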